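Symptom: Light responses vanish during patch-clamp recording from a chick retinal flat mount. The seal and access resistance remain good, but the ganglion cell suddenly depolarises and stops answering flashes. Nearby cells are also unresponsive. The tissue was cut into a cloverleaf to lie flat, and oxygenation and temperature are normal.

Suspect spreading depression, a depolarising wave that corners and slits tend to trigger in chick retina, even with raised magnesium. It sweeps across the tissue, so changing pipettes or cells will not help. Prepare a new, rounded piece about 2–3 mm wide from an area that has never folded, going smaller whenever that avoids a crease. Smooth away all corners before transfer, omit relief cuts, and sketch the orientation. This remedy rests on practical observation, so check it by watching for a milky front and tracing any you see to its source.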